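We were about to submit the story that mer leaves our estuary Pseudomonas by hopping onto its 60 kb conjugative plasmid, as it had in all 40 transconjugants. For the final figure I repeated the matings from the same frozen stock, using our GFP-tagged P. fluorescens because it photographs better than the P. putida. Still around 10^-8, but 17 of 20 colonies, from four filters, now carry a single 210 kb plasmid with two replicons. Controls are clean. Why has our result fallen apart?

It probably hasn't. With transfer this rare, the recipient can determine which products you recover, so your 40 colonies describe only P. putida. This doesn't hold for every donor, so check by mating both recipients alongside each other from the same four donor cultures, typing 20 to 30 colonies per recipient.

The 210 kb plasmid is probably your 60 kb plasmid fused to a mer plasmid of roughly 150 kb. It could be a second route, or the intermediate of replicative transposition, typical of Tn21-like mer transposons. P. putida may resolve the cointegrate and lose the partner, while P. fluorescens preserves it.

Long-read sequence the donor, cointegrates from different filters, the three exceptions and two old transconjugants. Directly repeated mer transposons at both junctions would support an intermediate. Insertion sequences there instead, with one mer copy, would indicate a second route.

Move each product into plasmid-free P. putida, see whether the cointegrate resolves, and re-mate into differently marked recipients of both species. A jump in frequency suggests rearrangement was the rare step. Hold the submission for that, and report each recipient separately.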